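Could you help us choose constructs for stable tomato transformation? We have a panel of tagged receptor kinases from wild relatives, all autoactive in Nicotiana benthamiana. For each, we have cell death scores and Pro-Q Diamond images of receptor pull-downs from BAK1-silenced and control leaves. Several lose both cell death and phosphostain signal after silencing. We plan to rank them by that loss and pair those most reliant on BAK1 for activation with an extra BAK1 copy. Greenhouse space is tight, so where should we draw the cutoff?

Hold off on the cutoff, because your ranking may partly measure which receptors disappear without BAK1. A smaller amount of receptor can give both less death and less Pro-Q signal with no change in activity per molecule. Although inactivating an autoactive kinase often increases its abundance, removing its partner can do the opposite, as happens with SOBIR1. That evidence covers one overexpressed receptor in one host, so each candidate needs its own check.

1. **Sort the panel by abundance.** Express each receptor with P19 in silenced and control leaves, sample intact tissue at roughly 40 hours, and compare pull-downs from equal total protein. Keep the knockdown interpretation where levels are maintained or increased. Mark candidates whose levels fall as unresolved, and never score a missing band as unphosphorylated.

2. **Retest with BAK1 present.** In unsilenced leaves, combine each candidate separately with a neutral construct, wild-type BAK1 and the untagged dominant negatives D416N and C408Y. The first lacks kinase activity, and the second retains most of it but is impaired in immunity. Begin with each construct at OD600 0.5 and P19 at 1.

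3. **Replace raw phosphostain intensity.** Follow Pro-Q Diamond with Sypro Ruby on the same gel. For the receptor band, calculate R = Pro-Q/Sypro and report 100 × R/R(neutral control). Include kinase-dead receptors to show the background.

4. **Match receptor levels, then rank.** Adjust the inoculum wherever a variant changes abundance. Favour candidates whose cell death and R both fall reproducibly with the variants compared with wild-type BAK1, and fill your greenhouse from that group.

5. **Check beyond autoactivity.** Apply the variants to a ligand-triggered response, using a candidate's own ligand if known, or Cf-4 with Avr4.

This shortlist will identify receptors that need functional BAK1. It will not establish direct transphosphorylation or guarantee that extra BAK1 helps in tomato, so include receptor-only lines.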